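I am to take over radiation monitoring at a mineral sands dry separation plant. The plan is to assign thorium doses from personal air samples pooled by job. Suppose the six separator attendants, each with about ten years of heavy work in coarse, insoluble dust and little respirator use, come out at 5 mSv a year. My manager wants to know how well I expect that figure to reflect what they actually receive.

I should expect that it may be too low. In heavily exposed mineral sands workers, bioassay intakes can average three to four times the job-group figure, assuming nose breathing of 10 µm dust. Assuming finer dust or mouth breathing shrinks that gap, yet leaves bioassay doses above the recorded ones because each becquerel delivers more dose. Which intake is right isn't established, and our conditions may differ, so I won't borrow the ratio as a multiplier.

I will use arithmetic job means, correct the filters for any alpha self-absorption and sample each attendant repeatedly. From those records I will predict urinary thorium. If it is detectable, the attendants and some unexposed controls will each provide two or three 24-hour urines for ICP-MS.

Dividing background-corrected excretion by the ICRP prediction for 1 Bq/day over their service gives daily intake. I will begin with Type S absorption, 10 µm, nose breathing and 1.7 m³/h, then vary size, breathing mode and dissolution.

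I will call the 5 mSv provisional, and tighten dust controls if bioassay is consistently higher.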